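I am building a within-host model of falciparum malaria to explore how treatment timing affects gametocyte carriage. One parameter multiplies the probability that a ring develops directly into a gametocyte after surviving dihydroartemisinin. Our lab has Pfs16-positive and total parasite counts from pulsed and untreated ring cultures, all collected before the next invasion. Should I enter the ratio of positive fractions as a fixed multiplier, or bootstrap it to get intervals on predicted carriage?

Validate the multiplier before doing either. Your model needs parasites that develop sexually, whereas ring exposure to this drug can produce extra Pfs16 staining with no detectable gain in gametocytes. Bootstrapping would carry that bias into every prediction.

Ask the lab for matched cultures, pulsed on day 0 at a mostly survivable dose and then maintained in N-acetylglucosamine. For each arm, obtain P, the parasitaemia on day 1 before rupture, and G, the day-4 Giemsa gametocytaemia restricted to obvious D-shaped or elongated forms. Percentage conversion is 100 × G/P, so your multiplier is (G/P in treated cultures) / (G/P in controls). Bootstrap that across independent experiments, and inspect G itself in case a falling P drives the ratio. Later smears can reveal delay, while an early gexp02 reporter helps distinguish conversion from subsequent death.

Meanwhile, label the Pfs16 estimate unconfirmed and include a scenario with a multiplier of one. Too little is known about the discrepancy to apply a correction factor. Estimate other stages and next-cycle conversion separately, since a null result here would not cover them.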